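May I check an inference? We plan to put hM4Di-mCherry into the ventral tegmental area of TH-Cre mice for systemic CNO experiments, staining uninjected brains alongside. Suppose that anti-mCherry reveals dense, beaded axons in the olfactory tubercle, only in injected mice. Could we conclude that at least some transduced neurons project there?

You are using a receptor's tag to learn about axonal anatomy, which can mislead because axons with little receptor go undetected. This fusion can label less striatum than unfused mCherry, probably through different trafficking. Faint dorsal staining therefore can't show that dorsal projections escape a drug acting at their cell bodies.

That mistake, however, requires an argument from missing label, as in "only here" or "mostly here". Yours is "at least some", and rests on fibers you can see. The stain may well overlook others, but finding them couldn't remove those in the tubercle.

So yes, you could. Stain as planned and, given that result, report that the tubercle receives axons from transduced neurons. No additional reporter is needed.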